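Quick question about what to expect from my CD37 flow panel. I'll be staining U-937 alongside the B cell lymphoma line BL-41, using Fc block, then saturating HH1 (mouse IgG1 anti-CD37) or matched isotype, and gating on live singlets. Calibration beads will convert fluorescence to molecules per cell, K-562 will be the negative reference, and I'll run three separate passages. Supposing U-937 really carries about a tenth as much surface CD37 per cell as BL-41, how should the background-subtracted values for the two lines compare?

If this panel gave a wrong ratio despite clean controls, the fault would have to be something that affects HH1 on U-937 but spares the isotype and K-562. Fc receptor binding is the obvious candidate, since U-937 carries CD32, which binds mouse IgG1. However, Fc block suppresses that binding, and an isotype matched for concentration and labelling reports most of what remains. Only the mismatch between the two antibodies survives subtraction, and that should be small.

A less visible fault would be HH1 recognising a second myeloid protein through its antigen-binding site. The isotype would miss this, as would K-562 if it lacked that protein. Yet turning a tenfold difference into a fivefold one would require as much off-target binding as there is true CD37 binding on U-937. HH1 is a well-established CD37 monoclonal, and nothing here suggests cross-reactivity on that scale. Modest staining of a monocytic line also needs no special explanation, because myeloid cells normally express CD37 at lower levels than B cells. A knockout would test specificity directly, but is not a prerequisite for this comparison.

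The remaining blind spot is calibration. Beads measure bound antibody, and one IgG can occupy one or two CD37 molecules, depending partly on their density. Even the extreme case would shift the ratio only twofold, and using the same saturating antibody on both lines should keep the effect well below that. Cell size needs no correction, since both the premise and the measurement are per cell.

The background-subtracted U-937 value should therefore be about one tenth of the BL-41 value, in both linear fluorescence and bead-derived units. For illustration, 100,000 sites per BL-41 cell would correspond to roughly 10,000 per U-937 cell. U-937 should appear dimmer but positive, with K-562 near zero.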